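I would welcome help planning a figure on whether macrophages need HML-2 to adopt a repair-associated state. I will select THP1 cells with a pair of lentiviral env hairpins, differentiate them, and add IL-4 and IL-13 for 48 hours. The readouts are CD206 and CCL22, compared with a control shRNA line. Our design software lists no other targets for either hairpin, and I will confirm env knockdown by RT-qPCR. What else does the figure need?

It needs a panel showing what happens to other endogenous retrovirus families. Predicted specificity fails for at least one HML-2 env pool in THP1 cells, which lowers HERV9NC, HERVK3 and HERV4 as well. Your env assay would look the same whether one family or several had dropped.

Select roughly five other families that your cells express, making sure some are distant from HML-2. Align and cluster each family's sequences, design primers to the least variable part of each cluster, and reject any that amplify HML-2.

Begin with the cDNA from your env check. Compare the two lines in three biological replicates, with and without IL-4 and IL-13, alongside controls lacking reverse transcriptase. Plot the ratios with confidence intervals. If those exclude a meaningful decrease, you can describe the knockdown as specific among the families shown.

Should any family drop, transduce the hairpins individually, and replace one that causes the drop if an equally effective one avoids it. If the drop persists, title the figure as polarization after knockdown of several retroviral families, and leave out the claim that HML-2 is required.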